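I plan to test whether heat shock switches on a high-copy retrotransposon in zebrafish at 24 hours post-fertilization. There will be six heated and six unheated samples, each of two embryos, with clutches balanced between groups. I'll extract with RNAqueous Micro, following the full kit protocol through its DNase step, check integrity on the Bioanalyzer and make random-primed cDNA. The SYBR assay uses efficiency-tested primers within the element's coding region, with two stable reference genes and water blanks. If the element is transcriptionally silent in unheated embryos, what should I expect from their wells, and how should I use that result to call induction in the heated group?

SYBR reports amplified DNA, whether the template began as RNA or came through the extraction as genomic DNA. Our primers sit inside the element's coding region, so the genomic copies give the same product, with the same melt curve, as its cDNA.

How much could survive the DNase step? Two embryos at this stage give us tens of thousands of cells. Taking 50,000 cells and, for illustration, a thousand copies per cell, we start with fifty million targets. Even if extraction and digestion remove 99.9%, we keep fifty thousand, and a hundredth of that in a well amplifies easily. So we should expect that silent embryos may well give a convincing Cq. The Bioanalyzer will not see this trace, water blanks never contained embryo DNA, and the reference genes will barely register it because their transcripts vastly outnumber their genomic copies.

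That background affects our comparison in both directions. A steady DNA floor compresses real induction, while uneven digestion, or less RNA per genome after heating, can mimic it. Balanced clutches handle inherited copy number differences and stable references handle RNA input, but neither measures residual DNA. Primer dimers are a lesser worry because melt curves and blanks should expose them. Random priming also captures copies embedded in host transcripts, so even a true RNA signal need not come from the element's own promoter.

The main risk is that we treat leftover DNA as baseline expression and divide by it. We should therefore run a matched no-reverse-transcriptase reaction for all twelve samples, with equal RNA input. Silent unheated samples should look like their no-RT partners, whether or not they amplify. We call induction if heated samples consistently come up well ahead of their own partners, ideally by five cycles or more, and exceed the unheated group after normalization. If the unheated wells sit at the DNA floor, we report that element RNA became detectable with heat, without quoting a fold change.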